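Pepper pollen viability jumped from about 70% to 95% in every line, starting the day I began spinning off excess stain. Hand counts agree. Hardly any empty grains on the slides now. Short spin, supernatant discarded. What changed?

You're almost certainly pouring off the dead pollen. Empty grains are lighter and pellet slowly, so a short spin leaves them in the supernatant. Hand counts agree because the loss happens before the slide is made.

To check, split one well-mixed sample and count about 300 grains from each of these:

1. Unspun suspension should read about 70%.
2. Your usual pellet should read about 95%.
3. Its supernatant, spun down hard, should contain mostly empty grains.

The simplest fix is to skip the spin and mount in less stain. If you need the cleaner background, try 5 minutes at about 2,000 g, pipette off the liquid, resuspend thoroughly and confirm that it matches the unspun count. Redo the spun samples from fresh or reserved material, since the loss is too variable to correct afterward.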